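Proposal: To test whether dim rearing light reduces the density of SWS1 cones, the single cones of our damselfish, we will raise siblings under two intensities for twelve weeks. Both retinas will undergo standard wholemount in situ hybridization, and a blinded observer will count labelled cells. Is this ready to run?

Review: The measurement depends on surface structures surviving a harsh procedure. Anything knocked off along the way will seem never to have existed. Baculovirus used as a delivery vehicle offers a parallel: filtering concentrated stock spares gene delivery but reduces protein delivery, probably because cargo escapes a sheared envelope.

Here, hybridization probably dislodges cones, even where the survivors stain well. Low, erratic counts could hide your effect, or mimic it if one group's retinas are more fragile.

Please revise so that densities come from one fixed, unhybridized retina per fish. Count its single cones by morphology at about 200 systematic random sites, aiming for a coefficient of error below 0.1. Hybridize the other eye to verify, in intact patches under each light regime, that all single cones express SWS1.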